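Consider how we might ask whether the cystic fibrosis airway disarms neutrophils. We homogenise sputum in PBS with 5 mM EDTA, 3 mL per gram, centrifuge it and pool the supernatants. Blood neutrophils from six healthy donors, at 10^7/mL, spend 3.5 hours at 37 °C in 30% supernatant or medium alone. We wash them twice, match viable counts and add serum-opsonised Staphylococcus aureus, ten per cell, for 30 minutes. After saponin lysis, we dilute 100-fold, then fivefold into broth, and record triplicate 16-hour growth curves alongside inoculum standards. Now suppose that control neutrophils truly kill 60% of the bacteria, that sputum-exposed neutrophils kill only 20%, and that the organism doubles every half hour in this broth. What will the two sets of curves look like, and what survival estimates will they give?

Optical density responds to whatever grows in the well, and the time to reach a threshold reflects the starting number of viable organisms. Sputum could therefore mimic impaired killing by contributing its own bacteria, since centrifugation does not sterilise it. However, the assay receives about 10^8 staphylococci per mL, so contaminants would need to approach 10^7 per mL to matter. That is unlikely after clarification and two washes. Exposed neutrophils without added staphylococci would confirm this by giving much later growth or none.

Residual EDTA, proteases or antibiotics could instead delay growth and hide the defect. Two washes remove roughly 99% or more of soluble material, and a further 500-fold dilution leaves EDTA at nanomolar levels at most. Cell-bound material undergoes that final dilution too. If sputum did not affect killing, the two sets of curves should therefore coincide.

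The expected curves have the same shape, exponential growth rate and plateau, but are displaced in time. Controls will trail the full-inoculum standard by 30 × log2(1/0.4), or about 40 minutes, and sputum-exposed samples will trail it by about 10 minutes. The exposed curves thus rise about 30 minutes earlier, giving survival estimates near 80%, against 40% for controls.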